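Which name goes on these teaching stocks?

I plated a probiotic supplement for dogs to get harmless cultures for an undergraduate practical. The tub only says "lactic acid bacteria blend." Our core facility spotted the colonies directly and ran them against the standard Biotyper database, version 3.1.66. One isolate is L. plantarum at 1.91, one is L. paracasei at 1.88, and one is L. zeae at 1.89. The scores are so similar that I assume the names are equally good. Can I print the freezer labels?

What stands out is the name L. zeae paired with a score below 2.0 on that database version. For a directly spotted probiotic isolate, that combination points to L. rhamnosus. Your other two names are probably right, because a modest score alone is seldom the trouble.

You may be told to write L. casei, since it is the nearest relative and L. rhamnosus is too well represented to be missed. Yet L. rhamnosus can rank L. zeae above all thirteen of its own references. Similar proteins, uneven smears and missing commercial strains may contribute, though the cause is unproven.

Freeze that isolate under a number and do the following.

1. Ask for a respot with 70% formic acid and look at the ranked matches.
2. Make L. rhamnosus your first PCR. The primers must amplify a known L. rhamnosus and leave L. zeae, L. casei and L. paracasei controls blank.
3. Confirm a positive independently. If good DNA tests negative, try L. casei and L. paracasei assays, then housekeeping gene sequencing.

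The pattern is not well established for pet products, so let those results decide the label.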